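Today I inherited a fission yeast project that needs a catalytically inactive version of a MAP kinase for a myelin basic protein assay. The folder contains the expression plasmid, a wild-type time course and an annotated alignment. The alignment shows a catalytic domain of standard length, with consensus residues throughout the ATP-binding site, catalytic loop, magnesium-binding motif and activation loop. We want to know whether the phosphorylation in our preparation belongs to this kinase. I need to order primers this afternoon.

I would distrust a lone β3 lysine mutant if the core had large inserts or atypical motifs, since such kinases can retain substantial activity and need several candidates compared. This alignment shows neither, so the ordinary lysine-to-alanine change should bring activity close to background.

I'll order that one primer pair. Then I'll prepare mutant and wild type identically and assay equal amounts beside a mock purification, at a time within the existing linear range. If the mutant's signal sits near the mock's, I can attribute the phosphorylation to our kinase.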